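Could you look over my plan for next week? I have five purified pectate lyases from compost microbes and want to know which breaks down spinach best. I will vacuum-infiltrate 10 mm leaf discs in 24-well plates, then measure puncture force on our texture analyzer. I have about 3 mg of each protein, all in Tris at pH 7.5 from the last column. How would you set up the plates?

Settle the buffers before the layout. Pectate lyase optima range from acidic to alkaline, so at pH 7.5 your force readings would partly reflect which enzyme that buffer suits. A strong macerator could leave discs firm.

First, assay each protein from pH 3.8 to 10 in overlapping 50 mM acetate, MES, Tris and glycine buffers. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. The steepest blank-corrected rise at 235 nm marks the optimum.

Dialyze each enzyme at its optimum, or the nearest pH it tolerates. Avoid phosphate, which precipitates calcium. Spin, recheck activity and concentration, and adjust to 0.4 mg/mL with equal calcium.

Pair every enzyme well with its own final dialysate and an inactivated-enzyme well, since buffer alone can injure tissue. Puncture separate discs at five hours and then daily, and report force lost relative to the matched dialysate, alongside the pH.

Direct evidence in leaves is limited and mostly visual, so add pH 7.5 wells to see how much your ranking shifts.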